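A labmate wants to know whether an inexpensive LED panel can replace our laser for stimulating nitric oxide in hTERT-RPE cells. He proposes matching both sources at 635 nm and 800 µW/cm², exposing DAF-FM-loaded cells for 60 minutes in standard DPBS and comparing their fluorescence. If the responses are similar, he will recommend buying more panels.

The usual approach is to match the optics and accept any clear buffer, but here that could make the sources look equivalent because neither produces a response. At this dose, cells without substrate show no detectable change. Their signal climbs roughly 15% with pyruvate and drops with succinate. The baseline is several times lower without pyruvate too, and the explanation has yet to be worked out.

He should put both sources' wells in one batch of DPBS with 8 mM sodium pyruvate, with foil-covered controls on each plate. Beforehand, he should run pyruvate beside plain DPBS and any fuel he prefers, lit and covered, including cell-free wells with free DAF-FM. Readings belong immediately after exposure and an hour on.

Does this guarantee a usable comparison? It does not. Pyruvate supports a rise, but a modest one that noisy wells can obscure. If nothing rises, he should check loading and delivered dose. He should compare the sources in pyruvate only once he sees a cell-dependent rise clear of the covered wells' raw scatter.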